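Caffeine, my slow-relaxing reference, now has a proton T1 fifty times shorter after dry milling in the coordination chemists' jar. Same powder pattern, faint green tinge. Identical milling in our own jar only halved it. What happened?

You've almost certainly doped it with a paramagnetic metal compound left in their jar. The green tinge suggests copper(II) or nickel(II), or possibly chromium(III). Unpaired electrons relax nearby protons very efficiently, and spin diffusion probably carries that effect through the small milled crystallites. Dry milling is enough, with no solvent or co-crystallisation. Very little is needed, so the powder pattern wouldn't be expected to change.

Your own jar is the useful control: smaller particles and defects account for a factor of about two, leaving another twenty-five to explain. Metal worn from their jar or balls is the runner-up, though that usually looks grey. A different jar material or ball mass could also create more defects at the same settings, but wouldn't account for the colour.

The quickest check is to ask what they last milled. For proof, send both milled batches and the starting material for ICP-OES, or use XRF if it's handier. Copper or nickel without much iron points to residue, whereas iron and chromium together suggest stainless steel wear. EPR is also a quick test for copper(II), but can miss nickel(II) entirely. If the metals come back clean, warm a portion at about 100 °C overnight in a closed vial and remeasure, since a substantial recovery of T1 would favour milling damage.

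I'd retire this batch as your slow-relaxing reference and start again from unmilled stock, which is easier than purifying it. Clean any rotor and packing tools that touched it, too. If you need their jar again, mill two or three charges of clean sand, wash it well, use your own balls, and check the T1 of a caffeine blank before trusting it. Look under the gasket, where powder survives ordinary washing.

Do label and keep the green material, though. If its carbon shifts and linewidths are unchanged, it makes a handy setup sample that you can pulse about fifty times faster. To make more on purpose, try dry milling with about 1.6 mol% anhydrous CuCl2 (1.1 mg per 100 mg of caffeine) at 30 Hz for 30 minutes. Those settings are only a starting point, so recheck the powder pattern, linewidths and T1.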